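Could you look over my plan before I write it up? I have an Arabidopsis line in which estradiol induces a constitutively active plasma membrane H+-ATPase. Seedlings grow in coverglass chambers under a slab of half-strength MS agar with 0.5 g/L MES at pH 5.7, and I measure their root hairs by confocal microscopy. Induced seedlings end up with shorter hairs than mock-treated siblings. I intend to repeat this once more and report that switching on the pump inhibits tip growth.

Change the repeat to include a second buffer strength. Induced roots can acidify that slab despite 0.5 g/L MES, and external acidity shortens hairs, so a pump that promotes elongation can appear to inhibit it.

Run induced and mock seedlings on both your current medium and medium with 10 mM MES (1.95 g/L anhydrous), adjusted to pH 5.7 with KOH. Image them at the same age and test the induction-by-buffer interaction, using chambers as replicates. If the shortening vanishes or reverses at 10 mM, it points to acidification of the slab.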